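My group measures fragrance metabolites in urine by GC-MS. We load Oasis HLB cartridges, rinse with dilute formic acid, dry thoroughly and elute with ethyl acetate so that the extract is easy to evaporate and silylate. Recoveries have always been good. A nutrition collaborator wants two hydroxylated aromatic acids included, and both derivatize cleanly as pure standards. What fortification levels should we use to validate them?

The detail that matters is ethyl acetate elution from acid-rinsed HLB, now applied to phenolic acids. That combination can lose some such compounds almost entirely while sparing others, and the loss occurs before any detector is involved. Clean derivatization cannot rule it out. Budget for roughly 10% recovery until you have numbers, recognizing that this is an extrapolation from slim evidence.

Run HLB against another chemistry such as Plexa, keeping the fragrance metabolites in the mixture because polar neutrals may suffer from a switch. Each sorbent needs pooled urine blanks, three portions fortified before loading and three fortified after elution but before silylation. Dietary acids are probably present already, so use labeled analogs. Recovery is the area from fortified urine as a percentage of the area from fortified eluate.

Trace any shortfall through the load effluent, the rinse and a follow-up methanol elution, drying each fully before derivatization. Cure it with a different sorbent or eluent, since heavier fortification only hides it. Then choose levels from measured recovery and response in urine extracts, and check precision at the lowest.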